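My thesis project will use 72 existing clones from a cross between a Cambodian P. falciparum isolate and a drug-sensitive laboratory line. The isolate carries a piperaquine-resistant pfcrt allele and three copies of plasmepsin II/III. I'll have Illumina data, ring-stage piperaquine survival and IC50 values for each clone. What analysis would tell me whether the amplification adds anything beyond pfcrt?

Most people would scan the SNPs, adjust for pfcrt and look for a second peak on chromosome 14. That can come up empty despite a real effect. Expect clones with the Cambodian flanks to vary in copy number, with some down to one, which dilutes the SNP comparison.

Start by calculating each clone's copies from your Illumina data, as depth inside the repeat over depth in the single-copy flanks. Plot them by haplotype and list how many clones have each count under each pfcrt allele. Then make your main test four regressions on copies: survival and IC50, each within each allele. Give confidence intervals, and don't expect an association in all four.

Afterward, substitute copies for the flanking SNP in your scan, keeping the model and genome-wide threshold. If copies pass with a clearly better fit and the SNP fails, write that the mismatch hid the peak. If neither passes, leave the peak's absence unexplained and answer your thesis question from the four slopes and their intervals.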